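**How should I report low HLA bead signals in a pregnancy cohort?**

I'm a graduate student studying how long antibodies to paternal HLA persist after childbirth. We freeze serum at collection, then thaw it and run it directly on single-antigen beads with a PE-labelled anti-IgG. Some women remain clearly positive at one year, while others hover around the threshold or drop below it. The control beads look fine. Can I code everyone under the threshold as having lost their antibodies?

**Accepted answer**

Not yet. Your serum retains active complement, which can build up on antibody-coated beads and keep the PE reagent from binding. This is a recognized problem in HLA testing, and passing controls don't exclude it. A low reading could even conceal abundant antibody.

Take high, borderline and negative samples and heat half of each at 56°C for 30 minutes, undiluted. Run the pairs side by side at your usual concentration and several twofold dilutions. Be suspicious if unheated signal increases on dilution, or if heating boosts samples proportionally more than negatives. Don't rely on dilution alone, since it can rescue plentiful antibody while losing scarce antibody.

Derive fresh thresholds from about 25 negative sera treated and diluted the same way, using their mean plus three standard deviations. Unheated thresholds could give false positives.

Reports on heating are mixed, so keep it only if your pairs show better separation. If they do, heat every visit's sample, use the lowest dilution that works well, and code the remaining negatives as "not detected."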